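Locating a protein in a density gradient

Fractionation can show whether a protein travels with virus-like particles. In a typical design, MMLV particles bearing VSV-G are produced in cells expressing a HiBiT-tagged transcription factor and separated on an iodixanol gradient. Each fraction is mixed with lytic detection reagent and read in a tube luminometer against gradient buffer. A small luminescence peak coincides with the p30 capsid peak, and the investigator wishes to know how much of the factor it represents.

The peak may represent none, because these particles can generate lytic signal without a tag. Buffer and untransfected medium both miss this contribution. Fractionate about three independent, matched untagged preparations identically. For each fraction, calculate S = T − U × (Pt/Pu), where T and U are buffer-subtracted tagged and untagged readings in the linear range, and Pt and Pu are their p30 inputs. Quantify S only where it exceeds three standard deviations of the untagged preparations at that input. Elsewhere, the factor is undetected above particle background.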